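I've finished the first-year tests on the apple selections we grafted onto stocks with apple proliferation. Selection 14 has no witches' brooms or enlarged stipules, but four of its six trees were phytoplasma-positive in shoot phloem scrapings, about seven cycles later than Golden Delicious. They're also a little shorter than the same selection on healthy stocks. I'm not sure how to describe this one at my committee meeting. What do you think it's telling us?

It looks like partial resistance. I'd tell the committee, "Selection 14 can be infected, but in its first year it had much lower shoot titres than Golden Delicious and no diagnostic symptoms, with a possible growth penalty." Seven cycles is roughly 100-fold less phytoplasma, assuming similar plant reference Cts and good efficiency.

I'd avoid "tolerant," which implies growing well despite infection. The shorter trees could reflect a cost to the scion, but diseased roots alone could also explain them, and with six trees, so could chance. Show the individual heights, and compare the percentage reduction with that in Golden Delicious.

Call the two negative trees "not detected," and test their roots before the meeting. Negative roots suggest they escaped challenge, while strongly positive roots strengthen your case. Also check how close to the union you sampled, since an infected stock can supply phytoplasma to a scion that supports little multiplication.

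Next season, sample several shoots per tree at fixed distances from the union in late summer or early autumn, and record trunk diameter. Shoots are recolonised from the roots each spring, so a second year matters. If this is a rootstock candidate, the deciding test is to grow it under an infected susceptible cultivar and measure root titre, symptoms and fruit size.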